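Fewer cells crossed the membrane, so the cells must be slower. That hasty reading of a migration assay can be backwards. On a crowded porous membrane, cells that move faster alone may cross less often, probably because they are also stickier and hold one another on top.

Brain imaging has a similar trap. An MRI index meant to capture water moving left to right alongside vessels also rises where nerve fibres cross in that direction. More crossings look like more fluid movement. In both cases, something we never meant to measure helps set the number.

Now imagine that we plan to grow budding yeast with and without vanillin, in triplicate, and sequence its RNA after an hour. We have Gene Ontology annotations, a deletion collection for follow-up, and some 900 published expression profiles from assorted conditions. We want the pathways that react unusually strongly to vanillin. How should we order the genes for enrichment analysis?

You might reach for fold change, but what else sets that number? Some genes swing widely whatever you do to the cell. That habit, called transcriptional plasticity, would add to our score as crossing fibres add to theirs, while tight regulation, like stickiness, would hold it down. In bacteria, this makes enrichment favour habitually variable pathways and miss constrained ones. For yeast, take it as a suspicion.

So test it. Estimate plasticity from those profiles as each gene's standard deviation of log expression, with the trend against mean expression removed. Does it correlate positively with absolute log fold change? If so, regress it out before ranking, since we can't thin it away as we would a crowded culture. Fit LOESS curves on log-log axes, separately for significantly raised and lowered genes, and rank on residual-based scores that keep each gene's direction. The correlation should now be near zero. Then run enrichment on both rankings and report both.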